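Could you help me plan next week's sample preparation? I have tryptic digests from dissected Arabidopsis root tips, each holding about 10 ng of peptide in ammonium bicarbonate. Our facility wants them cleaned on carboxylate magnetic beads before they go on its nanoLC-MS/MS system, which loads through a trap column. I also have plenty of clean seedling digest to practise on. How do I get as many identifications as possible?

Add polyethylene glycol (PEG) before the beads. Plain bead clean-up (SP2) loses peptides, probably to surfaces, and 0.01–0.1% PEG can more than repay that loss. Don't substitute SDS as the carrier. Although 5% is manageable with 250 ng, at your input 1% would cost about three quarters of your identifications.

1. Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000.
2. Add 0.75 µL to 14.25 µL digest, giving 0.1%.
3. Add 6 µL washed beads (50 µg/µL, hydrophilic and hydrophobic 1:1), then 399 µL acetonitrile.
4. Mix, wait 5 minutes, magnetize for 2 and discard the liquid.
5. Wash twice with 500 µL acetonitrile, then elute twice with 54 µL of 2% acetonitrile.
6. Spin the pooled eluates at 20,000 × g for 10 minutes. Concentrate and acidify the supernatant, including 0.001% PEG 20,000 in the vial.

The best dose is uncertain, so first try 0, 0.01 and 0.1% on 10 ng seedling aliquots, in triplicate, against unprocessed digest. Keep the lowest dose that gives the full benefit.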